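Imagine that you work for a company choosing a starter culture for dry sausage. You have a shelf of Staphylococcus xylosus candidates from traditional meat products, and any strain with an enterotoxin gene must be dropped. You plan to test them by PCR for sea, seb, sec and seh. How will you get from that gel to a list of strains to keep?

Many of you will say that we should restreak anything with a band and sequence the product. But think about what that sequence tells you. It tells you which molecule was copied. It cannot tell you whether there was one in every cell or one among a million cells.

In coagulase-negative staphylococci, the group to which S. xylosus belongs, that difference matters. Faint bands with the correct sequence arise from targets a thousand to millions of times below carrier abundance. And restreaking? Sometimes the trace goes away, and sometimes qPCR still detects it after five successive single colonies. You could discard your best starter over a gene it doesn't carry.

So we ask how much is there per genome. Prepare fresh DNA from the positive candidates and from a verified carrier. Put 100 ng into each qPCR, with two wells for the enterotoxin gene and two for tufA, which occurs once per genome. On the same plate, run a noncarrier, an extraction blank and a reaction without template. If those three show any target, clean up and do it again. Check also that tufA comes up normally in every candidate.

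Now do two subtractions. Take the tufA threshold cycle away from the target's, for each strain. Then take the carrier's answer away from the candidate's. Each cycle left over represents roughly a halving, so ten cycles means about a thousandfold less.

A candidate close to the carrier's abundance, or above it, is a carrier. One that trails by around ten cycles or more, or has no detectable target, is not. Anything in the middle goes back for testing from several individual colonies. Finding the gene in the strain's genome sequence is another acceptable confirmation.

For our sausage, then, we drop the confirmed carriers, hold the intermediates, and send the noncarriers on to the remaining safety tests.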